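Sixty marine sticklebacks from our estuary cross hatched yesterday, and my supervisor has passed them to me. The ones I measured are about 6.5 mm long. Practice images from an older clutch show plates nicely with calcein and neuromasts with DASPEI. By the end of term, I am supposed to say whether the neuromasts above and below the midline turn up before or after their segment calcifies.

I need two groups, because repeating DASPEI reportedly makes labelling unreliable. Overlooked neuromasts would seem to arrive late, biasing my answer towards bone first. Twelve fish will get only calcein, weekly, for plate histories. Each week, six fresh fish will get calcein, then DASPEI two days later, and leave the experiment after imaging. I'll reconstruct the neuromast sequence by sorting these by plate count. The evidence is thin and laboratories disagree, so before ever reusing fish, I'd test a full restaining schedule against stage-matched siblings stained just once.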